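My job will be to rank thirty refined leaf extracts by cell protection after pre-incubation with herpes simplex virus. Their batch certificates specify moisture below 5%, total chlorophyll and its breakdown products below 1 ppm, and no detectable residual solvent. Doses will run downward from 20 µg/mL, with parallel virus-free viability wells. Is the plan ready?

Leftover ethanol could damage an envelope, but the certificates exclude it. I also recognise a setting where one powerful impurity, shared across samples, could decide the ranking. With leaves, pheophorbide A can account for all the protection, even in dark incubations. Experience varies among labs, so with crude extracts I'd check by quantifying it and looking for protection beyond the pure compound's curve.

It needs to reach an active concentration, though, which is roughly tens of ng/mL. The certified limit includes chlorophyll breakdown products, and 1 ppm of 20 µg/mL is only 0.02 ng/mL. My highest dose falls about a thousandfold short, so the appropriate baseline is simply zero plus assay noise.

I'll run the plan as written, keep extracts with dose-dependent protection above 80% and healthy viability wells, and put those effective at the lowest doses first.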